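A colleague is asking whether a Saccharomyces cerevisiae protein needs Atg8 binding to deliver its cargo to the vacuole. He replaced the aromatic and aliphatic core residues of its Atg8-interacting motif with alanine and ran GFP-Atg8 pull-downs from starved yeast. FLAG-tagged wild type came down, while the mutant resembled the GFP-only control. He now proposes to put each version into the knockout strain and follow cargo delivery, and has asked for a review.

The proposal is sound, and he should continue with the mutant he has.

Two alanines and one bait can be misleading in cells with several ATG8 paralogs. A human protein, for instance, may stop binding LC3B but keep enough contact with the others to function normally. In that setting, one builds an additional deletion covering the core and its C-terminal flank and examines both mutants with all six paralogs. Budding yeast, however, has a single Atg8. His bait represents the entire family, and the substitutions already disrupt binding to it. Removing more residues would add a risk of unrelated damage.

The remaining work is routine.

1. Quantify the pull-downs across independent cultures. Divide eluted FLAG signal by input FLAG and by captured GFP-Atg8, then express the mutant relative to wild type. This ensures that unequal expression or capture does not explain the difference.

2. Confirm that the mutant has normal abundance and reaches its cargo. An unstable or misplaced protein could fail for reasons unrelated to Atg8.

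3. Introduce wild type, the mutant and an empty vector separately into the knockout strain. Use the native promoter, since excess protein can mask a binding defect.

4. Measure cargo delivery under the starvation conditions used for the pull-downs. Include a strain lacking ATG8 to show how much delivery occurs without it.

5. Read the outcome in the ordinary way. If wild type restores delivery and the mutant does not, that supports a requirement for the interaction. If both restore it, the binding detected in his assay is probably dispensable under those conditions, although a pull-down cannot exclude very weak contacts.

He needs no additional mutant or bait before starting the rescue experiment.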